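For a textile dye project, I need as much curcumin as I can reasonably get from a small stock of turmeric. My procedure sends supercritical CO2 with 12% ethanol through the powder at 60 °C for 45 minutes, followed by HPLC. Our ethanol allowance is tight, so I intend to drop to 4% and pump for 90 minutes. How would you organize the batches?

Run one small portion at 4%, collected as six 15-minute fractions, before committing your stock. Reducing ethanol can make a plant extraction level off at a smaller yield, leaving a loss that a practical extension won't recover. Experience differs between labs, so let your turmeric's curve decide. Assay the fractions, plot cumulative curcumin per gram, and compare it with your usual yield. A low plateau calls for more ethanol. Because powder is scarce, process the batches at 12% unless the late fractions keep closing the gap at an acceptable cost in time and solvent.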